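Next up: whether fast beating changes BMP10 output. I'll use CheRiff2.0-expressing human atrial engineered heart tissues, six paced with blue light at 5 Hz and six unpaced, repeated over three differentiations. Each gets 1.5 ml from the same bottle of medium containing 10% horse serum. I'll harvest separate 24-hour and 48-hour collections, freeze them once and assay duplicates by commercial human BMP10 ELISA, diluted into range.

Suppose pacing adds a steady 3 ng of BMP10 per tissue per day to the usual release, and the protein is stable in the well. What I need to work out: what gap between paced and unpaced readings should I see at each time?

Let's start with the amounts. An extra 3 ng in 1.5 ml is 2 ng/ml for each day of accumulation. Then we can go through what touches the sample and ask whether anything changes that gap.

First comes the horse serum, which could contain BMP10 or something else the antibodies recognize. Both groups get the same volume from the same bottle, so that signal raises both readings equally and disappears when we subtract. To erase the gap it would have to saturate the assay, and we are diluting into range. Medium incubated without tissue will give us the background, which matters for absolute release and fold change but leaves the difference alone.

Next we have the plastic, the tissue supports, the matrix and the storage tubes, any of which could bind a dilute protein. But 10% serum supplies several milligrams of protein per milliliter, roughly a millionfold excess over our extra BMP10, so nonspecific sites should be well blocked. One freeze in that carrier should cost little, and even a shared 10% loss would only turn 2 into 1.8.

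Finally, blue light reaches only the paced wells, so its side effects would not cancel. It can excite riboflavin and generate oxidants, but we have taken the protein as stable and the extra release as given. It could also warm the wells and increase evaporation. Concentrating the sample by 10% would take a loss of 150 µl, which is unlikely with brief pulses in a lidded, humidified plate.

So, after correcting for dilution, we should see paced readings about 2 ng/ml above unpaced in the 24-hour collection and about 4 ng/ml above in the 48-hour collection. That assumes each collection accumulates uninterrupted in 1.5 ml. If we instead replaced the medium at 24 hours, each one-day collection would show a 2 ng/ml gap.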